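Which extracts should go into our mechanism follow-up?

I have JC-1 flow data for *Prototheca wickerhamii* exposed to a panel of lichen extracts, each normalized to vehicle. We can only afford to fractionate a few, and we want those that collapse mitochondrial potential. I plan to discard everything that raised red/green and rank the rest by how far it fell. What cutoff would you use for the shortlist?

Run the uncoupler CCCP beside vehicle and extracts, identically stained, before discarding anything. On limited evidence, CCCP can increase red/green in this alga, so your filter could remove the very depolarizers you want. Calculate F = ratio(CCCP)/ratio(vehicle) after background correction. If F is clearly under 1, rank provisionally as planned. Otherwise no cutoff is defensible, and shifts mark only possible mitochondrial disturbance, direction unknown. Reversing the ranking won't help, because staining may be unrelated to potential. Either way, confirm your picks with another potential probe that responds correctly to an uncoupler.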